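A drop of rapamycin can pull a lipid-destroying enzyme onto an engineered membrane anchor, revealing whether a protein needs that lipid to stay put. For unknown reasons, the anchor alone can dislodge some of the protein. Dead-enzyme controls carry the anchor too, so the lipid's importance may be understated.

The compound PIR3.5 is meant to be the inactive twin of the kinase inhibitor IPA-3. In HL-60 leukaemia cells, it can kill more cells than the inhibitor does, and nobody knows why. Subtract it as background, and IPA-3 appears to save cells.

Both baselines have moved in the direction being tested. A small shift hides part of an effect, and a large one changes its sign.

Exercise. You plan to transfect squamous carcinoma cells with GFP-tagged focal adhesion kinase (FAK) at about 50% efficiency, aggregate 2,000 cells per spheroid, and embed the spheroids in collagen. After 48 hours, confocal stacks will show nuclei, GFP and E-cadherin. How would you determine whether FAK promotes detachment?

Solution. The handiest baseline, the non-green half, lives in contact with the treated half. Any comparator exposed to an intervention may respond to it, and that response then gets subtracted. Like the anchor-bearing cells, these cells may have shifted already, although the mechanisms need not be related.

With FAK they overshoot, as PIR3.5 does: most escaping cells are GFP-negative. Comparing green with non-green would therefore suggest that FAK prevents detachment when transfection promotes it. The evidence is largely qualitative, and the mechanism is unknown.

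Take your baseline from separate GFP-only spheroids, matched for size and transfection efficiency. Classify each cell by GFP status and as interior, edge or detached. For each independent transfection, calculate the fraction detached and take test minus control for all cells, for positives and for negatives. Report the overall difference first, followed by which cells carry it.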